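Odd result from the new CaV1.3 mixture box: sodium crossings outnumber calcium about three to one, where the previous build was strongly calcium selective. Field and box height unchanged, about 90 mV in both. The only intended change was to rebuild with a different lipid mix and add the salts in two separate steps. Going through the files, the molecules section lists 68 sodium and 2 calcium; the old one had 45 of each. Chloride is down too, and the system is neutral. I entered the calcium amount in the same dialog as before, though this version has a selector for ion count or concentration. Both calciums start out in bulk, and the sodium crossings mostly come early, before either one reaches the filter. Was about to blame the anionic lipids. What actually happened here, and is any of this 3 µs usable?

The box is short of calcium: sodium outnumbers it 34 to 1, where it used to be 1 to 1. Most likely the new selector read your entry in the wrong mode, which would also explain the lower chloride. The extra 23 sodiums are probably counterions for the anionic lipids. The builder log should confirm this. If the entry was right, check whether the second salt step replaced ions or only neutralised the system.

The early sodium crossings fit, because calcium channels conduct sodium readily until calcium occupies the filter. Nothing here implicates the lipids yet.

The 3 µs can't give a selectivity ratio, even corrected for concentration, since two ions don't make a stable reservoir. It is still useful:

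- The early portion shows sodium conduction through a calcium-free filter.
- Splitting sodium crossing rates by filter occupancy gives a qualitative look at calcium block.
- A late frame provides an equilibrated membrane, provided the pore is intact.

From that frame, re-ionise by explicit count to 45 of each cation and neutralise with chloride. Check the molecules section, then equilibrate for 50 to 100 ns before running three repeats at 90 mV. Anionic lipids bind calcium, so measure the bulk concentrations after equilibration and top up to match the old box. Only if selectivity is still low should you rerun the old lipid mix as a control.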